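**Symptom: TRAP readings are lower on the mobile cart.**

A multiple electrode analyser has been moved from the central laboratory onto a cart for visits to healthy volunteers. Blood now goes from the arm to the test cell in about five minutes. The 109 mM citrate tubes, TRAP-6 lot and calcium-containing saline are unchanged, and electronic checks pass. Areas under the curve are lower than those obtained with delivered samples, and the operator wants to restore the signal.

**Remedy.** Use plain 154 mM NaCl (9.0 g/L) for immediate TRAP tests on the cart. Alternatively, keep the saline with 3 mM CaCl₂ and hold tubes until 30–120 minutes after collection, which is preferable for routine work.

**Likely cause.** Moving the analyser removed the rest that transport used to provide. Although calcium strengthens aggregation in rested citrated blood, expect it to deliver only about 70% of that response at five minutes. Plain saline needs no such wait for TRAP, so it appears to be the stronger option early on.

**Confirmation.** This reversal has limited support and no established mechanism. Divide samples from several volunteers between the two diluents, running them in parallel at the cart's usual delay and again at 30 minutes. Calculate saline minus calcium for each person, then the mean and confidence interval at each time. A positive early difference that turns negative supports the diagnosis.

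**Cautions.** Log every delay and validate separate cutoffs for the cart's conditions. Changing diluent will not rescue early ADP tests, which need the 30-minute wait.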